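How much does a familiar shape prove? In sections of bird tissue, a large walled body suggests a giant stage of the parasite Leucocytozoon. It may instead be a blood vessel filled with many small stages. Muscle staining in the wall, together with branches and enclosed red cells, helps to tell them apart.

Among plant geminiviruses, a twinned outline suggests two properly joined shells. Unjoined shells, probably linked by DNA, have much the same outline and density, and only inspection of the junction separates them. In each field, the expected object is overdiagnosed until someone examines a property that its double lacks.

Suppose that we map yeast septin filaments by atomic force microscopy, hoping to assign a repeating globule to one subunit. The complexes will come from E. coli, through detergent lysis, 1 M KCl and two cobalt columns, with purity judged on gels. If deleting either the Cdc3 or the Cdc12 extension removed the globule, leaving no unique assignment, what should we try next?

The globule has been classed as protein purely on sight, and such a class takes in anything of similar form. As the vessel imitates a parasite and loose shells imitate a particle, lipid held at regular sites can imitate a domain. Finer deletions might lead us to model a bulky joint Cdc3–Cdc12 fold that does not exist. Unlike the shell junction, its identity is unlikely to be settled by looking harder.

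Recombinant septins apparently emerge from all these steps with bacterial lipid attached, which protein gels miss. No deletion distinguishes a missing domain from missing cargo, so turn to chemistry. Extract every construct and a buffer blank with chloroform and methanol, identify phospholipids, and quantify phosphorus in the washed organic phase. Where lipid is found, try a CHAPS wash of immobilised protein before tag cleavage. Remove the detergent, repeat the assay, verify that the complex is intact, and reimage. Globules that disappear and then return with added lipid would strongly support a lipid assignment.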